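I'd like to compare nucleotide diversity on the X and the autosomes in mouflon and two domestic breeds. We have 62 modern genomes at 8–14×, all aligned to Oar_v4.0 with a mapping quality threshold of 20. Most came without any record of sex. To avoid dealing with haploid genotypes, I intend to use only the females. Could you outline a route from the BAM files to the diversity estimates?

Your comparison depends on finding the females first. On this reference, ewes tend to show only about three quarters of autosomal coverage on X, even in deep genomes. The human female threshold of 0.80 could therefore discard nearly all of them.

1. For each animal, divide X reads per base by reads per base on each autosome. Average the 26 ratios to get Rx, with SE = SD/√26.
2. Plot all animals together, confirm two modes, and locate them using k-means with k = 2. Expect centres around 0.74 and 0.42. The higher group is female.
3. Set cutoffs within your observed gap. Start with XX for Rx − 1.96 × SE above 0.65 and XY for Rx + 1.96 × SE below 0.50, setting aside anything else. These values are provisional, so compare the calls with your few records.
4. Genotype the XX animals as diploid, retaining invariant sites. Check that your depth filters suit the lower X coverage.
5. Estimate diversity per callable site for X and autosomes, and take their ratio within each population.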